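A hasty reader would expect collagen IV to nearly vanish from a mass spectrum after tissue membranes are dissolved with collagenase, since the enzyme makes fragments that ordinary searches miss. Yet it remains among the strongest components, probably because its resistant end domains supply easily detected peptides.

The general point is that an instrument needs only one surviving feature. Judging a treatment by its damage to the whole specimen therefore underestimates what can be measured.

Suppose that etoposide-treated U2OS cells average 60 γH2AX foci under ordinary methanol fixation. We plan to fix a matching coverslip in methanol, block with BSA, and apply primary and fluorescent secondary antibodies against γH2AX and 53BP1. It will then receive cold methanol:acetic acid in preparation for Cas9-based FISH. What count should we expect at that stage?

Here too, a destructive step precedes the reading. The acid, which extracts histones, corresponds to collagenase, and the attached fluorescent antibodies correspond to the end domains. Predicting nearly empty nuclei could lead us to abandon a workable experiment. The match has a limit, however: collagen brings its resistant portion with it, whereas we must install ours beforehand.

Acid applied before antibodies largely abolishes histone staining, but completed staining can survive without a crosslinker, perhaps by precipitating in place. Expect about 60 foci. Contrast may drop to as little as a third, and measured colocalization with 53BP1 may also fall.

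Because laboratories report mixed results, test that expectation. Finish both antibody incubations, give 1:1 methanol:acetic acid for 20 minutes at −20°C, and compare counts with methanol-only coverslips. Recheck after FISH, setting segmentation thresholds on fully processed cells.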